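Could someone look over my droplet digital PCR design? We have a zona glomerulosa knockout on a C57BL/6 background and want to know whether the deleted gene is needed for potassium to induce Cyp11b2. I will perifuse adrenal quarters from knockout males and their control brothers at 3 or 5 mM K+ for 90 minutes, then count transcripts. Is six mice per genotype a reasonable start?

Using male littermates is the usual way to avoid estrous variation, but here even your controls may show no induction for the knockout to lose. That potassium step roughly doubles Cyp11b2 in female fragments and leaves male fragments near baseline. More precise counting cannot recover a response that never occurred.

Start with about six females per genotype, aged eight weeks. Put them on a diet below 0.02% potassium overnight, which is part of the established procedure but has never been shown to be essential. Keep one adrenal from each mouse at 3 mM and stimulate all four quarters of the other.

Divide Cyp11b2 copies by reference copies for each gland. Then calculate log2(stimulated/control) per mouse and compare genotypes. Pilot the control females first, expecting a value near 1, and use their spread to refine your numbers.

If you also run males, analyze them separately, because pooling could halve the effect. There is not much evidence on male tissue, so a longer or stronger stimulus might work. Establish that beside responding females before spending knockouts on it.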